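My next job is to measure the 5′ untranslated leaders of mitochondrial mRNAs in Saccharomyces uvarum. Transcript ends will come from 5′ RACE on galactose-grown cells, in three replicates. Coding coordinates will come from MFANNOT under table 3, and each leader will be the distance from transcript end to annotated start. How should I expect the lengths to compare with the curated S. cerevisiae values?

Only one end of each distance is measured. The other is picked by software, under a rule that comes bundled with the translation code. If such a rule accepts a signal that often turns up by accident outside the real feature, the feature grows at its neighbour's expense. That error runs in one direction, and replicates cannot average it away.

Under table 3, MFANNOT will start a gene at AUA, which is not a demonstrated initiator in these mitochondria. The leaders are very AT-rich, so an upstream AUA in frame, with no intervening stop, is quite likely. Wherever one is chosen, part of the leader gets counted as coding sequence. I should therefore expect some leaders to look too short, perhaps by a few to a few dozen codons' worth, though that is only an estimate from base composition. Against curated values, I could easily mistake this for a difference between species.

I can't predict the real difference until the starts are right. I'll define the coding regions with MFANNOT under table 4 (`-g 4`) and measure the leaders to those positions, checking that each is an AUG. To verify them against curated homologs, I'll join the exons and translate separately with table 3, the code this yeast actually uses. Subtracting the table 3 start positions from the table 4 ones will show how much leader the original plan would have lost.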